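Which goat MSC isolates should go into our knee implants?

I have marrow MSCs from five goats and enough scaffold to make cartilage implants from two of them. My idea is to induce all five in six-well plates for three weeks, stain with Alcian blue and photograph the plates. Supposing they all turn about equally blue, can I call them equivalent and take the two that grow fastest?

Calling them equivalent could put a poor cartilage producer into your implants. Among equine umbilical MSCs, comparably blue monolayers hide a large difference: cord blood cells stain extracellularly and build abundant cartilage matrix in 3D, while cord matrix cells stain intracellularly and build little. Whether goat marrow isolates differ like this is unsettled, so treat their blueness as unconfirmed evidence.

Look at your wells under the microscope and record whether the dye is inside or outside the cells, but let 3D culture make the choice. The equine conditions are a reasonable starting point. Seed 500,000 cells in 20 µl per 5 × 2 mm type I/III collagen sponge and leave for 1 hour at 37 °C. Culture for 28 days at 21% oxygen in incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, alongside sponges without growth factors.

Compare safranin O staining, type II collagen protein, and Col2a1, Acan and Sox9 mRNA. Spend your implant scaffold on the two isolates that build the most cartilage matrix.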